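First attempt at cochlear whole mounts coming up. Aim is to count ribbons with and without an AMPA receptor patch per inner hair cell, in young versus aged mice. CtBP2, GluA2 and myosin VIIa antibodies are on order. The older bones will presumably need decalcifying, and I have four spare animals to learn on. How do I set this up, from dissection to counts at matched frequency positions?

I'd use a short fix, brief EDTA decalcification and a frequency map for every cochlea, processing both ages identically. GluA2 is the temperamental stain, so optimise around it. Check now that your antibodies are separable: the usual set is mouse IgG1 CtBP2, mouse IgG2a GluA2 and rabbit myosin VIIa, with isotype-specific secondaries.

- Open the round and oval windows, nick the apex and gently flush with 4% PFA. Fix for about an hour at room temperature.
- Decalcify in 0.12 M EDTA until the bone yields, usually one to three days.
- Cut the spiral into about six pieces, trim the lateral wall and remove the tectorial membrane. Keep every piece, since mapping needs the full length.
- Block in 5% horse serum with 0.3 to 1% Triton. Incubate overnight at 37°C, starting with CtBP2 at 1:200, GluA2 at 1:1000 and myosin VIIa at 1:200. Follow with two one-hour rounds of secondaries and mount hair cells up.
- Image all pieces at low power and trace along the inner hair cells with the Eaton-Peabody Measure Line plugin for ImageJ to locate 8, 16 and 32 kHz.
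- Take two adjacent stacks per position with a 63x oil objective and 0.25 µm steps, covering about 20 complete cells in total.

Count blind in 3D, calling a ribbon paired when a GluA2 patch directly abuts it. Divide paired and orphan counts by the number of inner hair cells, whose nuclei CtBP2 conveniently labels. The animal is your replicate. Young mid-cochlear cells should have roughly 15 to 20 ribbons, nearly all paired, so abundant orphans there suggest poor staining.

Use two spare animals for dissection practice and two, ideally one aged, to compare 20 and 60 minute fixes between ears. If GluA2 stays weak, try a freeze-thaw in 30% sucrose before blocking. Check your strain too, because C57BL/6 mice lose basal hair cells early, which may limit the frequencies you can compare.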